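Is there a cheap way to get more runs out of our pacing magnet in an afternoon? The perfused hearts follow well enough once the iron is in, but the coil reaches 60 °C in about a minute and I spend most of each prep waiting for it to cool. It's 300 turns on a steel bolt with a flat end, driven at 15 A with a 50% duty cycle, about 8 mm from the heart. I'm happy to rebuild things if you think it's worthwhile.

Yes, shorten the pulses first, then reshape the tip. Heating scales with duty cycle and current squared, so both are worthwhile.

1. Try 20 ms pulses, lengthening them if capture drops. At 5 Hz that is 10% duty and a fifth of the heat. Check that the current has time to reach its peak and returns to zero between pulses. If iron washes away, top it up and gather it with a steady current between runs. A holding current during pacing can nearly abolish capture, probably because the iron must loosen to strike the wall again.
2. Move the tip to 3 or 4 mm if the chamber allows. Force rises steeply as you approach, so you can turn the current down to about 20% above capture threshold.
3. Replace the bolt with soft iron or annealed mild steel, tapered to a blunt tip about 3 to 4 mm across. This concentrates the gradient at short range. Your bolt may already be saturating, so if 10 A captures as well as 15 A, take the 55% heat saving.
4. Point a fan at the coil, shielding the heart from the draught.

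Those changes will probably be enough. Otherwise, rewind the same turns with thicker wire at the same current, add a water jacket, or alternate two coils. You can compare versions without using hearts by measuring their pull on a sealed iron sample, raised on a plastic spacer above a balance. Steady pull doesn't establish capture, so confirm your choice on a heart.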